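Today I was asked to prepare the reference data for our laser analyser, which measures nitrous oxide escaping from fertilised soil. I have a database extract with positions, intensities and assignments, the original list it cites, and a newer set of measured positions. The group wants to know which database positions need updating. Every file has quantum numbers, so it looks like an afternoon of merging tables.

That merge would trust every P/Q/R letter. A database can have many wrong letters on otherwise sound lines, and I would mistake the resulting wrong upper J for a bad position. I don't know whether this gas is affected, so I'll count.

First I'll pair the extract with its original list by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, ignoring branch, upper J and upper parity. Where labels disagree, I'll adopt the trusted upper level that matches lower energy plus wavenumber. Only then will I merge on quantum numbers.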